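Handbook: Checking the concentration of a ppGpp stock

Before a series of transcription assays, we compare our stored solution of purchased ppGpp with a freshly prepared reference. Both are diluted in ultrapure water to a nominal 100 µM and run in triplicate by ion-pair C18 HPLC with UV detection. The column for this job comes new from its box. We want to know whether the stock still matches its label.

1. Use the ordinary method. Splitting of ppGpp, probably from metal buildup, arises after dozens of bacterial extract injections and calls for EDTA washing. This new column has seen no extracts, so it needs no such treatment.
2. Equilibrate until retention is constant, so that the injections are comparable.
3. Inject both solutions and integrate normally. Clean, concentrated ppGpp has no extract background to justify a separate anion-exchange run.
4. Multiply the reference concentration by the stock-to-reference ratio of mean areas, since area tracks concentration, and correct for dilution.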